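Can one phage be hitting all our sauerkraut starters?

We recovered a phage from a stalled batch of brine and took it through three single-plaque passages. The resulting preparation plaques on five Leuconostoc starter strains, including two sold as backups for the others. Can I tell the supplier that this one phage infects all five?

For now, tell them that your preparation plaques on five strains and its purity is unconfirmed. Unrelated phages can stay together through three passages, so one might attack your starters and another your backups.

Have that preparation sequenced and assembled without a reference, checking for a second genome. Also get capsids and whole tails measured on many particles in electron micrographs. Should two types emerge with clearly unequal tails, the genome with the longer tape measure gene probably belongs to the longer-tailed particle. Genome-specific PCR on plaques from each starter, with uninfected lawn controls, then shows which phage is responsible.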